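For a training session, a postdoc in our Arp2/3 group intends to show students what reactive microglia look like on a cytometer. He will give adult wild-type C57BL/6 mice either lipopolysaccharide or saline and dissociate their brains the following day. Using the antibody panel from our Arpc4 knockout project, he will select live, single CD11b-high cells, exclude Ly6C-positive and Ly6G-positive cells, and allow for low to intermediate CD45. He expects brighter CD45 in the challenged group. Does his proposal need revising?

The proposal is sound. Expecting brighter CD45 would mislead him in adult mice that lost Arpc4 developmentally through constitutive Cx3cr1-Cre. Their microglia become reactive while remaining CD45-low, and a CD11b-low population falls outside the standard gate.

His demonstration shares only its antibodies with that project. The animals are wild type and have developed with normal Arp2/3, and lipopolysaccharide does raise microglial CD45 in such mice. His gate already leaves room for that shift. He should run the session as written and compare median CD45 per mouse between the two treatments.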